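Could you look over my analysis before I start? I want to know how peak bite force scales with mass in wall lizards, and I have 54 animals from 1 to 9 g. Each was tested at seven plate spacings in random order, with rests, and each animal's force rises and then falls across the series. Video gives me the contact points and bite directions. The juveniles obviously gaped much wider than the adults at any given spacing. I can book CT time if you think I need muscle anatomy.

You can skip the scans and use an ordinary scaling regression.

Gape causes trouble when peak force has to be inferred from bites at whatever angle the plates imposed. The best angle can differ between small and large animals, so it then needs estimating by size class, since a shared curve can shift the exponent in the wrong direction. Your seven spacings bracket every lizard's maximum. Wherever that maximum lies, you have measured it.

Start by dividing each reading by the cosine of its misalignment with the sensor axis. Convert it to force at the jaw tip by multiplying by contact out-lever over tip out-lever, and allow for any variation in sensor leverage.

Then take each lizard's highest standardised force, confirming that it still has lower values on either side. Regress the logarithm of that force on log mass, with one point per animal, inspect the residuals, and report the slope with its confidence interval. State in your methods that peaks were measured across gapes, which is why no angle correction was applied.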